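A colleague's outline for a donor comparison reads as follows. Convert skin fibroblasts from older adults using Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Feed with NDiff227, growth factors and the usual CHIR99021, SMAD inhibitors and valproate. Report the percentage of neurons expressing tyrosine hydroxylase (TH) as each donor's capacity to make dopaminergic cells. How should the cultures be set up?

Taken at face value, those percentages would understate capacity, since medium shapes subtype yield. For these fibroblasts, switching to N2/DMEM/Neurobasal and omitting only valproate roughly doubles the TH fraction, though dopamine release remains undetectable.

Do not borrow the cocktail-free B27/Neurobasal that works so well for stem-cell-derived glial progenitors. Fibroblasts on your protocol make far fewer neurons without any cocktail, and a smaller TH fraction without CHIR99021.

Make both changes, retain CHIR99021, SMAD inhibitors and growth factors, and score TH-positive cells alongside total neurons for every donor.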